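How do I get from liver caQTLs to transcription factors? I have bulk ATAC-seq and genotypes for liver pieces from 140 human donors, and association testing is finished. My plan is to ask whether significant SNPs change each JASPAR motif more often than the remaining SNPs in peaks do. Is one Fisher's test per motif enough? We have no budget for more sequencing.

That will favor factors acting across much of your peak list. One confined to stellate cells contributes few caQTLs, which get swamped by variants elsewhere. You can address this with public data.

Download an adult liver single-cell ATAC dataset. The donors need not be yours. Derive open regions for each cell type, putting shared regions in a separate set.

Now filter **both** your caQTLs and your tested, non-associated SNPs to one set at a time. Filtering only caQTLs would reward whatever motifs that cell type normally carries.

Call a motif altered when the allele scores differ by more than a cutoff. Try 2 and neighboring values, as scales vary. Run Fisher's test on caQTL/control against altered/unaltered, adjust across every motif and set, and group similar motifs. Avoid steep minimum counts, because a real hit may rest on a few dozen caQTLs.

Keep your original test for broad factors and compare the lists, since the improvement is not well benchmarked. You cannot recover caQTLs that bulk mapping missed, and naming the bound protein takes further experiments.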